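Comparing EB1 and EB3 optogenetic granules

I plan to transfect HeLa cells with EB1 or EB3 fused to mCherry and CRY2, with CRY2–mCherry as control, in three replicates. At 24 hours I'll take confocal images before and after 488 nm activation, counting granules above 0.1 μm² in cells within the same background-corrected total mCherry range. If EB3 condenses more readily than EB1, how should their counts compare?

Blue light makes CRY2 oligomerize, and a partner that self-associates helps those clusters grow into visible granules. Matching mCherry fluorescence compares cells at similar expression. Degradation could leave fluorescent fragments, but to mislead you it would have to affect a large share of one fusion preferentially. These are closely related proteins with identical tags, continuously made in the same cell line, so there is little reason to expect that.

EB3 should therefore give more granules per cell than EB1 after activation, with a larger rise over its own pre-light count. CRY2–mCherry should give the fewest, showing how much clustering comes from CRY2 alone.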